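When making a cleavage-resistant knock-in at a dibasic site, people usually change both arginines to alanine so the protease cannot shift to the neighbor. At the matriptase site in mouse EpCAM, that insurance produces a null-like animal. R80A/R81A homozygotes have a severely leaky gut and die at around two to three weeks, much like knockouts. Yet the protein looks normal in abundance and membrane localization, and its human counterpart dimerizes in transfected cells. Those checks remain useful for gross defects, but they miss this one.

At this site, change only Arg80, the P1 residue just before the cut, to glutamine (R80Q) or leucine (R80L). Either avoids the early null-like phenotype and removes roughly four-fifths or more of the excess cleavage caused by losing the matriptase inhibitor HAI-2. Still expect colonic damage, a lifespan of two to three months, and a milder leak matching that of intestinal matriptase knockouts.

The cause isn't established. The double mutant may more completely block a cleavage that EpCAM needs. Alternatively, introducing alanine or losing Arg81 may subtly distort the loop containing the site. A single glutamine or leucine substitution makes sense either way. The effect holds in mouse intestine, but the safety of double substitutions in other substrates, or with other residues, isn't established.

For a new allele, start by benchmarking it in vivo:

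1. Make the single P1 substitution, co-express it with the protease, and blot for cleavage alongside wild type.
2. Compare the first homozygotes with wild-type littermates, substrate knockouts and protease knockouts for survival, histology and tissue function. For EpCAM, use intestine-specific matriptase knockouts and examine the gut at about three weeks. The benchmark is working if it separates the two knockouts and lets you place your allele against them. Resembling the protease knockout is encouraging, though it does not prove a shared mechanism.
3. Measure cleavage in tissue, because R80Q and R80L look fully resistant in cells but still undergo some cleavage in HAI-2-deficient intestine.

Keep the protease knockout in your rescue experiment too. Mice lacking intestinal HAI-2 die at about a week with or without either single substitution, whereas deleting intestinal matriptase on the glutamine background extends survival to about three weeks.

Changing the neighbor is still reasonable if the single mutant remains readily cleaved, in which case try a conservative replacement and benchmark again. Otherwise, carry the single mutant forward, and drop any allele that resembles the substrate knockout before starting rescue crosses.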